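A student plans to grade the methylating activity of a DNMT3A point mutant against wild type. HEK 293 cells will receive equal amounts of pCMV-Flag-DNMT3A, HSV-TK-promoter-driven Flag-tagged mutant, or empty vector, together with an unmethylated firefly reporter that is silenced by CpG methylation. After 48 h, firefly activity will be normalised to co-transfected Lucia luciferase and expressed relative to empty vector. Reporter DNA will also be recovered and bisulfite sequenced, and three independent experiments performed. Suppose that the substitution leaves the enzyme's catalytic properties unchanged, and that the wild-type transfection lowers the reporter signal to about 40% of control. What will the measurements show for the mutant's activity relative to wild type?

Suppose the student concludes that the mutant is defective, with consistent Lucia signals, a clean empty-vector baseline and bisulfite data agreeing with the reporter. Working backwards, both readouts measure total methylation delivered, which depends on enzyme abundance as well as activity per molecule. None of the controls measures abundance.

Equal DNA amounts would give comparable protein only if the constructs expressed similarly. Here wild type uses the CMV promoter, which is exceptionally strong in HEK 293 cells, while the mutant uses the much weaker HSV-TK promoter. A gap of roughly tenfold or more is plausible. It would be harmless only if the lower dose already saturated reporter methylation, which is unlikely when wild type still leaves 40% of the signal. Lucia corrects for transfection, and bisulfite sequencing would simply confirm the lower methylation caused by having less enzyme.

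Altered proliferation is a much smaller concern. Over 48 hours, differences in cell number should be modest and would affect both luciferases, largely cancelling in the ratio.

The mutant will therefore most likely appear substantially less active despite normal catalysis. As a rough estimate, its reporter signal might remain at 80 to 100% of empty vector, against 40% for wild type, with correspondingly fewer methylated CpGs. The student should put both coding sequences in the same vector under the same promoter, titrate the plasmids, and compare silencing at matched protein levels on an anti-Flag blot. Under those conditions, both should lower the signal to about 40%.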